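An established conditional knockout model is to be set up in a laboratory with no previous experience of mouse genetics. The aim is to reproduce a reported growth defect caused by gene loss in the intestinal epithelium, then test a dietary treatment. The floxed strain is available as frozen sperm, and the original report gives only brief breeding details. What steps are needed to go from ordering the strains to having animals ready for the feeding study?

Allow about nine to twelve months, and start with ethical approval and your facility's breeding manager. Ask the authors for the exact Cre line by stock number, background, diet and age at which growth diverged. Order that driver, usually Villin-Cre, and have the repository recover the floxed line by IVF, which takes roughly three months. Villin-Cre lines are not interchangeable: Tg(Vil1-cre)20Syr can leave undeleted crypts that may compensate and hide a growth defect, so prefer JAX 021504 if the original is unknown. Choose tamoxifen-inducible Villin-CreERT2 only if the original did or early deletion is lethal.

Recovered pups will normally be flox/+. Cross them to Cre carriers while intercrossing others to produce flox/flox mice. Then mate Cre-positive flox/+ animals to flox/flox, giving one quarter knockouts. If these are healthy and fertile, mating them to flox/flox gives half knockouts and half littermate controls. Each generation takes about three months. Keep Cre hemizygous and follow the supplier's advice on which parent should carry it.

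Genotype ear punches for Cre and the wild-type, floxed and deleted alleles, since the last can reveal unwanted germline recombination. Either driver's completeness can vary by allele and colony, so before expanding, stain each gut segment for the target protein in a pilot cohort. Change drivers if positive patches recur. Weigh the pilot twice weekly from two weeks old and include some Cre-only controls. Small pups may need later weaning and wet mash.

Use the pilot variance to size four groups, covering both genotypes on treatment and matched control diets. Ten per group requires about 80 pups at one quarter yield, or double for one sex. Set up matings together, balance sexes and litters, and use several cages per diet, since diet is assigned by cage.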